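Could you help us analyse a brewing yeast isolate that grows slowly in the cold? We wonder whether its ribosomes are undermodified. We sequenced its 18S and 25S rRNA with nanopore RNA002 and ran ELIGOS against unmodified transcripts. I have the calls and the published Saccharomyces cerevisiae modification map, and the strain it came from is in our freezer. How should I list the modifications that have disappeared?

Sequence the original strain the same way, and score losses only at sites you can detect in it. Some modifications barely disturb basecalling, so comparison with the map alone exaggerates loss.

Calibrate each position separately. In E. coli, this workflow normally finds 23S m6A2030 yet misses the chemically identical m6A1618. Even that pattern may not hold in every lab, and yeast needs its own baseline.

1. Begin with an odds ratio of 2.5 or more and an adjusted P of 0.00001 or less. Tune both on the parent's known sites, then apply them to both strains.
2. Search roughly five nucleotides around each site, remembering that neighbouring modifications can share a signal.
3. Label an absence undetermined when the parent shares it or reads are scarce.
4. For other absences, inspect the isolate's error rate. A transcript-like rate supports loss, an intermediate one suggests reduction, and a parent-like one points to your cutoff.
5. Examine the responsible enzyme or guide RNA gene, and confirm candidates by oligonucleotide mass spectrometry.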